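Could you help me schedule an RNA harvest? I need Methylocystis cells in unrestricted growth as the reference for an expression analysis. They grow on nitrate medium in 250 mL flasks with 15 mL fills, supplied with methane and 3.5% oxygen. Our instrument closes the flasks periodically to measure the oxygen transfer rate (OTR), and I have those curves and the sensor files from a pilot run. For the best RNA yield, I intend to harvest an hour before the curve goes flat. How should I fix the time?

Set the harvest by when the rise stops being exponential. With 3.5% oxygen, expect OTR to round into its plateau over several hours, so cells taken an hour before it flattens may have been short of oxygen for a long time.

Your rule assumes the sharp corner seen in air. Here, the same uptake removes six times the share of headspace oxygen, which falls during closures and also across cycles as respiration increases. The driving force for transfer therefore weakens while demand grows.

1. Plot ln(OTR) against time for each pilot flask. Fit the straight stretch after the lag, and mark where the points begin to fall consistently below the line. This is the step that matters most.

2. Estimate the ceiling as kLa × C*, the transfer coefficient times the oxygen saturation concentration for your gas. Expect your mark to lie well below it.

3. Calculate the fractional loss per closure as OTR × liquid volume × closure time × RT / (oxygen partial pressure × gas volume), in consistent units. Look for dips and drift in the sensor files. Small dips do not justify a later harvest.

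4. Repeat with 8, 15 and 25 mL fills. Under oxygen limitation, larger fills should slow sooner and level off lower. Include extra nitrate in a parallel flask, since a bend that moves would implicate nitrogen supply.

5. If you can measure the other gases, check that methane uptake stays well below its transfer capacity. Avoid times when oxygen consumed or carbon dioxide released per methane is rising.

6. Harvest comfortably before the earliest mark, using the live OTR to allow for differences in lag. Pool flasks if you need more RNA.

The evidence for this shape is narrow, and cellular oxygen affinity may contribute alongside depletion, so take the timing from your own curves.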